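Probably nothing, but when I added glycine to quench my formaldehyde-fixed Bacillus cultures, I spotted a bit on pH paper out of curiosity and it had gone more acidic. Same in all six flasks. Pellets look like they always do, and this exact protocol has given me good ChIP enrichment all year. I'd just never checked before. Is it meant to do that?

Yes, that's expected. Formaldehyde reacts with glycine's amino group, which releases protons and lowers the pH. It's the same chemistry behind the classic formol titration of amino acids, and growth medium often has too little buffering to hide it.

It will have been happening in your good preps all year, so carry on with your usual washes and use all six pellets.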